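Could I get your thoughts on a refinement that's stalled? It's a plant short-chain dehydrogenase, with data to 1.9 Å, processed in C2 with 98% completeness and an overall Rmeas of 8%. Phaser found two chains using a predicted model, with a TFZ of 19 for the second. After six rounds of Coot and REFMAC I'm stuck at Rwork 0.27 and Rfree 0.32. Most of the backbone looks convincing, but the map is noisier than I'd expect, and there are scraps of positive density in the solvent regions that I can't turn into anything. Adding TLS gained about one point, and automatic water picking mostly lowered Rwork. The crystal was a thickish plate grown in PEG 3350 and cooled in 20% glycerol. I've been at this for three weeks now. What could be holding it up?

My best bet is twinning or a symmetry error, since a convincing backbone with noisy maps suggests a problem beyond rebuilding. Run Xtriage and POINTLESS on the unmerged data before building any more.

A mean |L| near 0.50 is normal, while about 0.44 or below suggests twinning, which C2 permits with certain cell dimensions. If there is a twin operator, use REFMAC's twin refinement with twin-related reflections sharing free flags, and judge by the maps, since R factors can fall regardless. Also reprocess in P1 and run Zanuda to test the space group.

Next comes lattice disorder, which is common in plates. Look for streaks or alternating sharp and diffuse spots on the images, and a large off-origin Patterson peak. A peak with sharp spots suggests translational NCS, so check for missed weak reflections and rerun Phaser. With streaks, suspect lattice translocation, which needs an intensity correction or another crystal.

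Your scraps could also be a third chain. If solvent content exceeds about 60% or the packing has gaps, delete the waters and search again with your refined chain, checking that the usual SDR dimer or tetramer forms.

If those checks are clean, look for ice rings, anisotropy and radiation damage, then exclude bad frames or try STARANISO. Failing that, collect from a thinner, clearly single crystal.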